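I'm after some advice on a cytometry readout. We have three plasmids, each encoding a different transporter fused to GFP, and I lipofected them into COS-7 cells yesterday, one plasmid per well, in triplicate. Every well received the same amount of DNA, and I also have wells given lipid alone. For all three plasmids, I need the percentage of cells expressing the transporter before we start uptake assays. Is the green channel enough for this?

Green is enough here. Extra reporters are needed when several plasmids go into the same cells and you must identify those expressing the full set, because many cells express only part of a mixture. Each of your wells received one plasmid, and the GFP is attached to the very protein you are counting. There is no unseen partner whose expression you have to infer, so use the ordinary analysis.

1. Harvest all wells at the same time, and stain with a viability dye that does not overlap GFP.
2. Gate out debris, doublets and dead cells.
3. Place the GFP threshold just above the background of the lipid-only cells, and apply it to every well.
4. Divide GFP-positive live singlets by all live singlets in each well.
5. Report the mean and spread for each construct, along with the geometric mean intensity of its positive cells.

These percentages need no correction for co-expression. Before the uptake assays, check by microscopy that each fusion reaches the membrane where it should work.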